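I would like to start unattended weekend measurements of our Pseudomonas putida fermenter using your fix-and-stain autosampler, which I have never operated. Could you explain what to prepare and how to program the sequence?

I would start with hourly samples and complete a supervised overnight trial before leaving it for a weekend. Menu names depend on the model, but adapt a supplied method to this sequence:

- Discard at least three sampling line volumes, then draw fresh culture from a port away from the sparger.
- Dilute in filtered saline or PBS, aiming for about a million cells/mL at measurement. Schedule larger dilutions as the culture grows.
- Fix for 10 to 15 minutes, starting with 1 to 2% formaldehyde.
- Dilute into about 1 µM DAPI and stain for 10 to 15 minutes. Use 1x SYBR Green I if you only have a blue laser.
- Acquire for 60 to 120 seconds, triggering on fluorescence and staying below about 1,000 events/s.
- Rinse, clean and rinse twice more with water. Start with 1% FlowClean in ultrapure water, since 10% or neat can distort DAPI patterns without reliably removing more cells. Keep any bleach separate from fixative, including in the waste.

Prepare reagents, sheath and waste capacity for about 65 cycles plus 50%. Protect the dye from light, prevent backflow into the fermenter, and check the total culture volume withdrawn.

During the trial, compare counts and patterns with hand-stained samples and include blanks, since P. putida readily forms biofilm in tubing. A few percent carryover can remain even with a working wash, so establish your baseline and watch for a rise. On Friday, disable computer sleep and updates, confirm that files save automatically, and watch three full cycles. A remote check on Saturday can save the remaining run.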